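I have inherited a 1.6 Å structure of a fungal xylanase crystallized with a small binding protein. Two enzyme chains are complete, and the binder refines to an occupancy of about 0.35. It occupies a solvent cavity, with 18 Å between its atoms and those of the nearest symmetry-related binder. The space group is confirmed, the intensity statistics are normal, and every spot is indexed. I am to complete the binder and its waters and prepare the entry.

I should build the binder in the measured cell and refine it as an ordinary partially occupied chain. A temporary supercell is useful when a molecule near 1/n occupancy overlaps its own symmetry mate, so that two sets of density need separating. These binders are 18 Å apart. The density is weak, but it belongs to one molecule in one orientation, and enlarging the cell would add model bias with nothing to untangle.

First, I will keep the present indexing and free-R set, and tidy the enzymes and their clear solvent to get the best phases I can.

Second, I will calculate a map with the binder omitted and confirm its trace and sequence register. I expect about a third of the usual density, so viewing the 2mFo−DFc map at around 0.5σ is reasonable, alongside the difference map.

Third, I will rebuild in Coot, working outward from the enzyme contact. I will use common rotamers and leave unsupported loops unbuilt.

Fourth, I will refine in REFMAC5 with a single group occupancy for the whole binder. Occupancy and B factors are correlated, so I will try different starting values and compare the binder's interface B factors with those of the enzyme atoms it touches.

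Fifth, I will add waters where both density and hydrogen bonding support them. Those that depend on the binder will share its occupancy. The site is empty in most cells, so some peaks may be solvent that takes its place, and I should avoid forcing side chains into them.

Last, I will check geometry, rotamers, crystal contacts, R-free and residual difference density. Then I can deposit the model with the original data and a remark explaining the partial occupancy.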